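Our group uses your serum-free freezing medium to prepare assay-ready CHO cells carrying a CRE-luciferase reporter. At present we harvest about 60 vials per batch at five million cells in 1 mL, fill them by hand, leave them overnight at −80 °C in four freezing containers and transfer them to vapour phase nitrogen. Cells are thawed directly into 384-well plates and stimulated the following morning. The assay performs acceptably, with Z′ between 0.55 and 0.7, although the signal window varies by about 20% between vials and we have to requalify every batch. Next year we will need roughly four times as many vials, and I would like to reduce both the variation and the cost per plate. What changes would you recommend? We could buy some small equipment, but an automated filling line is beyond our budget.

I would make fewer, larger batches and tighten the filling step. The likeliest sources of variation are cells settling during filling and unequal time in DMSO. Compare viable counts and signal windows in early, middle and late vials: drifting counts suggest settling, while equal counts with falling responses suggest exposure. If neither tracks fill order, check freezing container, position and thawing.

Prepare about 240 vials from one pooled harvest at a fixed passage and confluence, so one qualification covers four times as many. Resuspend in cold freezing medium in portions of 60 vials, mix continuously but gently, and start cooling each within 15 minutes. Buy an electronic repeating pipette, a handheld decapper and enough identical freezing containers, spacing them apart in the freezer. Cooling rate varies with container design and load, so first log a dummy vial in old and new containers during a full-size mock run. Going from −10 to −40 °C should take about 30 minutes. Once it does, keep the load and positions fixed.

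Standardise thawing, pool the vials for each day's run and seed by viable count. A reference agonist curve on nine vials spanning the fill makes a practical release test.

To reduce cost, titrate from 2,500 to 10,000 cells per well and take the lowest density that reliably keeps Z′ above 0.5. At 5,000, one vial covers about two plates. If you run several plates daily, also trial 10 to 20 million cells per mL against your current format. At 20 million, your existing 60 vials and four containers would meet next year's demand, so test this before buying anything.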